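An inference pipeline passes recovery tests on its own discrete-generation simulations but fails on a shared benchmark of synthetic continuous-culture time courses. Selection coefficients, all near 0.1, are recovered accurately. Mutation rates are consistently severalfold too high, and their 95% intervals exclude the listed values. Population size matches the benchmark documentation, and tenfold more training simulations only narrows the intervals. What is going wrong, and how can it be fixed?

Your simulator almost certainly differs from the benchmark's, so more training only sharpens a biased answer. Discrete-generation models omit overlapping generations, nutrient-dependent growth and startup, and with s near 0.1 they can inflate continuous-culture rates severalfold. Sweep slope determines s, while timing determines the mutation rate. Testing on your own simulations hides this.

Retrain on a continuous birth and washout model with nutrient-dependent growth, starting at inoculation and counting generations as the benchmark does. Then recheck coverage. If that's too costly, measure the ratio of fitted to true rate on separate chemostat simulations near your estimates and divide by it.

Which omission matters most is uncertain, so run your simulator at the listed parameters and compare the earliest mutant counts with the benchmark's. If it includes preculture or burn-in and you start without mutants, a starting frequency of just 30 times the mutation rate inflates your estimate fourfold. Simulate that phase or include the starting frequency as a parameter.

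Also compare mutation supply. Doublings versus turnovers gives a factor of 1.44, and per division versus per daughter gives two. Matching census size also doesn't match drift, which matters when mutations are scarce.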